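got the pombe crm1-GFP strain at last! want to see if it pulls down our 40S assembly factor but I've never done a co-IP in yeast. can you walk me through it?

It's much like any GFP co-IP once the cells are broken, but Crm1 needs RanGTP to hold cargo and loses it easily in extracts. You'll also need an antibody or a different tag for your factor.

- Grow 200 mL per IP in YES at 30°C to OD600 0.5 to 0.8, alongside an untagged crm1 control. Wash cold and snap freeze.
- Resuspend in 400 µL of 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM vanadate and 0.5% NP-40, with protease inhibitors and fresh 1 mM PMSF. This keeps budding yeast Crm1 on pre-ribosomes without added Ran, though pombe may differ.
- Beat with 0.5 mm glass beads for five 30-second bursts, icing between, until most cells look broken under the microscope.
- Dilute to 1 mL with detergent-free buffer, clear at 16,000 g for 10 minutes and save 5% as input.
- Rotate with 20 µL GFP nanobody beads for an hour at 4°C.
- Wash three times quickly in buffer with 0.2% NP-40, boil in 40 µL sample buffer and blot half for both proteins.

An RNase-treated sample helps test whether pre-40S particles bridge the interaction. Before trusting a negative, check a parallel IP for 20S pre-rRNA, a known cargo. If that's missing too, try 50 mM HEPES pH 7.5, 100 mM potassium acetate, 5 mM magnesium acetate, 10% glycerol and 0.1% NP-40, with and without 2 to 5 µM GTP-loaded RanQ69L. A band that strengthens with Ran suggests an export complex. If you have no Ran or see nothing, try crosslinking cells with 1% formaldehyde for 10 minutes, quenching with glycine before harvest.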